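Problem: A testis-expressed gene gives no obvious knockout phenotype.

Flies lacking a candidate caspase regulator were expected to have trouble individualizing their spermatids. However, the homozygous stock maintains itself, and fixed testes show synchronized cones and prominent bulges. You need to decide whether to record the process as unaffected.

Action: Examine testis cross-sections by transmission electron microscopy first. Cones can move without separating spermatids while successful cysts sustain the stock, concealing failure in perhaps half the cysts. How commonly this happens is unknown. In several mutants and matched controls aged two to four days, select mature cysts (central, with differentiated mitochondria and dark major derivatives). Check for individual membranes around all 64 spermatids, and score leftover cytoplasm separately. Record "unaffected" only if both defect rates per male match controls within a limit set in advance.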